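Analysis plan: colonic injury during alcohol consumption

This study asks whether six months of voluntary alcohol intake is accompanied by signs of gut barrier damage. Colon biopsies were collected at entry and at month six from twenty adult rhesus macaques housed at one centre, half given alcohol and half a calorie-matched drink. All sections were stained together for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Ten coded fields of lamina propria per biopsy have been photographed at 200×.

Increased LPS and MPO will be interpreted conventionally, as signs of damage. These markers can mislead across species whose healthy levels differ, as those of African green monkeys and rhesus do. Every animal here is a rhesus, so that concern does not apply.

For each marker, we will calculate 100 × positive area / tissue area and average the ten fields. Month-six values will be compared between groups, adjusting for entry values and treating the animal as the unit of analysis. Higher adjusted values in the alcohol group will be reported as evidence of injury.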